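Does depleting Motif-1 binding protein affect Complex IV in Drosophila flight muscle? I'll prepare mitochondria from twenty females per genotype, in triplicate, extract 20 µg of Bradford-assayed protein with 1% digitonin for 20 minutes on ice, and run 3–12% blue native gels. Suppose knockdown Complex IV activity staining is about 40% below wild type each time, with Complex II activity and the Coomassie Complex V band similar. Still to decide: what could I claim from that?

Let's start with what the gel assumes. Blue native methods were worked out largely on mammalian heart and yeast mitochondria, and they need enough mild detergent to release intact complexes. Flight muscle is similarly packed with cristae, so it is suitable material. If we extract in roughly 20 µL, we have 200 µg of digitonin for 20 µg of protein, or about 10 grams per gram, which is ample. Poor extraction or underloading would have to remove 40% of Complex IV while sparing Complexes II and V, and that is unlikely.

Could Complex IV simply have moved? Digitonin preserves supercomplexes, so a weaker free band might reflect redistribution. But fly muscle Complex IV runs mostly free, with less in supercomplexes than in mammalian heart. Shifting 40% of it upwards should create conspicuous stained bands, which we would see by reading the whole lane.

Then we ask whose mitochondria these are. Dissected thoraces are dominated by flight muscle, whereas whole females add ovaries and other tissues. With a muscle-restricted knockdown, those would tend to dilute the deficit rather than create it. This affects how precisely we name the tissue, so thoraces are the best starting material.

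We can therefore claim that Motif-1 binding protein knockdown lowers Complex IV in-gel activity by roughly 40% per unit of mitochondrial protein, with Complex II activity and assembled Complex V preserved. With thoracic preparations, we can reasonably attribute that to flight muscle. The percentage is semiquantitative because the stain accumulates over time. We cannot yet say whether there is less enzyme or less activity per enzyme, whether Complexes I and III are spared, or whether the regulation is direct. A native blot for Complex IV and a spectrophotometric cytochrome c oxidation assay would resolve the first point and refine the size of the effect.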